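A planning figure carries the characteristics of whatever it was measured on, and makes new material look deceptively similar. In avian reovirus sequencing, a culture-adapted control yields a far larger share of viral reads than field isolates do, possibly through higher titer. Allocate sequencing from that control, and the real samples come up short.

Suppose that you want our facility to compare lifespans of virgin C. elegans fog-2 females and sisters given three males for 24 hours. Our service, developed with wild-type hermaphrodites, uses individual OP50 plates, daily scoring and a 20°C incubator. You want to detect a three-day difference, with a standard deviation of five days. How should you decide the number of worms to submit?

You need about 16 × (5/3)², or 45, age-related deaths per group. Converting deaths into starting animals requires a yield, and our hermaphrodites are the flattering control: more than nine in ten give a usable death. Your females are the field isolates, and our usual allowance could leave their comparison badly underpowered.

Please assume that only 40–45% will die of old age. Vulval rupture can take over half of virgins, far more than wall desiccation does. Mating nearly removes that risk, but even 24 hours can lead to internal hatching in half. Submit 100–135 per group, plus spares for failed matings. Experience differs among laboratories, so agree a definition of rupture with us and check these rates in a pilot, continued until death to catch late cases.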